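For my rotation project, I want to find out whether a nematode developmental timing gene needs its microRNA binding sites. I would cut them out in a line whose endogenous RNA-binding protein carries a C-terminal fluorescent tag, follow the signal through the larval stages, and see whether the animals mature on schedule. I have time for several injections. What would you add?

Add the same deletion in an untagged line. With C. elegans LIN-28, C-terminal GFP leaves the parent looking normal yet hides the delayed development caused by losing both microRNA sites, even as fluorescence rises severalfold. Your tag could likewise make necessary sites seem unnecessary.

Raise both mutants beside both parents. Take expression from the tagged pair, comparing the same cells and stages, and check by RT-qPCR that the transcript responds alike in each pair. Score maturation blind, and rest your conclusion on the untagged pair.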